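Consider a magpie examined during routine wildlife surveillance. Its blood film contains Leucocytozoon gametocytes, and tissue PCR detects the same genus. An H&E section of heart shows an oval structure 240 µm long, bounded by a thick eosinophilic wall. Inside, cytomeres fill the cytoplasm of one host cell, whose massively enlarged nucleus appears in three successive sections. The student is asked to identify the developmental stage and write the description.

Such a profile arises when a parasite grows within a single cell, dividing into cytomeres while the cell and its nucleus enlarge enormously. The altered nucleus is called the central body, and the parasite stage is a megalomeront.

A similar outline can form when many ordinary meronts lie together in a blood vessel. For this reason, a walled Leucocytozoon structure with no visible central body needs further work. The pathologist examines deeper levels, stains for smooth muscle actin, and looks for a cellular lining, blood in the lumen and branching. Agreement between the stain and the anatomy points to an intravascular cluster.

In the magpie, the deciding feature is already on the slides. All the cytomeres share one host cell, and its central body can be traced across sections. The student should therefore report a Leucocytozoon megalomeront on the routine stain alone. A complete description gives its position in the heart, its dimensions, the thickness and integrity of its capsule, and any reaction in the surrounding muscle.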